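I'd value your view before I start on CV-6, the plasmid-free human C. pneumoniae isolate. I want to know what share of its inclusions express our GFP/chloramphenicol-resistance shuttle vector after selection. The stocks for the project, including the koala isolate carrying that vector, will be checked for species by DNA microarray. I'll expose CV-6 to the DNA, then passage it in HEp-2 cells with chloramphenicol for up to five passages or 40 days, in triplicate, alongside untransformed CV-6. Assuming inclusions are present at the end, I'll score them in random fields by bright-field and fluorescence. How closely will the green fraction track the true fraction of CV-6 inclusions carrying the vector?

Selection has plenty of time to act. Five passages allow roughly 40 to 50 bacterial doublings, while inhibited bacteria produce almost no infectious progeny. Even if a tenth of them carried over each time, only one in 100,000 would remain. Resistant bacteria might inactivate enough chloramphenicol to shelter their neighbours, but they are initially rare, the drug is renewed with the medium, and sheltered inclusions would correctly score as negative anyway.

Carriers could be missed if fluorescence lagged behind growth. However, GFP matures in roughly an hour, against two to three days of inclusion development, and a visible inclusion holds tens to hundreds of bacteria, each with several vector copies. Because GFP is fused to the resistance enzyme, selection also favours continued expression. Dark carriers should be uncommon.

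The remaining concern is carry-over of the transformed koala isolate, which would be green, resistant and indistinguishable by a species-level array. At roughly tenfold or greater amplification per passage, a small contaminant could take over. That requires an actual handling error, though, and there is no reason to presume one. Contamination of the starting stock or shared reagents should also produce green inclusions in your untransformed control. A strain-specific PCR or sequence on the final culture would cover the rest.

I expect the green fraction to track the vector-carrying fraction closely, probably within a few percentage points, with both near 100 percent. Score mature inclusions at about 48 to 72 hours, locating them by bright-field first.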